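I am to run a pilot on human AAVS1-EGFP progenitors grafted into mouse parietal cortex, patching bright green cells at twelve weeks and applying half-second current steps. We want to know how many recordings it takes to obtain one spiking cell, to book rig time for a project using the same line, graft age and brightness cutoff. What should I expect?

I will be sampling through a label, and labels can leave out a distinctive group. Small tracer injections do this in developing cortex, missing the earliest-born neurons and distorting the apparent birth order. Here, EGFP can be silenced as progenitors become neurons, even at AAVS1, so green cells may understate the graft's maturity and connections.

To mislead me, however, the missing cells must belong to the population I am asking about. The later project will pass over exactly the kinds of cell that I do. Human neurons develop slowly, so my yield may be modest, but it should predict that project's yield within sampling error.

I will patch bright cells as planned, divide total recordings by the number that spike, and multiply by the number of spiking cells the project needs.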